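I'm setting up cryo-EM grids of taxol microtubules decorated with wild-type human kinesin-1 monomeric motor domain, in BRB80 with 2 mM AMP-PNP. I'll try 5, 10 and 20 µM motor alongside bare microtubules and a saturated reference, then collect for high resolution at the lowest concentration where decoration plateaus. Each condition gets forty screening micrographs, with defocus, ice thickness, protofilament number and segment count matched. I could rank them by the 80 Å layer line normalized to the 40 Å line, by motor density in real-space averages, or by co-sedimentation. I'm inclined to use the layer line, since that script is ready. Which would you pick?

Kinesin binds once per tubulin dimer, and because alpha and beta tubulin look so similar, a bare microtubule gives very little at 80 Å. That line grows as sites fill, so it reports what you care about on the grids you would actually image. You also only need to find where it stops growing, which is much easier than measuring absolute occupancy.

The ratio won't be linear in occupancy, since intensity goes roughly as the square of the periodic density and the motor contributes at 40 Å too. That would matter if you wanted to quote a percentage bound, but your bare and saturated samples fix both ends of the scale. The reference also distinguishes a true plateau from three similarly underdecorated conditions.

Defocus could distort the ratio by transferring the two spacings differently, and ice thickness or lattice type could shift the signal, but you have matched those along with segment count. Unbound motor at 20 µM adds background without any 80 Å periodicity, so it cannot mimic decoration. Patchy binding is possible below saturation, but bare stretches lower the average signal relative to the reference, which is the behaviour you want. With a monomer held tightly bound by AMP-PNP, there is also no second head to complicate the interpretation.

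Would either alternative change your choice? Real-space averages give a more intuitive picture, but motor density depends on getting the dimer register and seam right, and errors there can look like low occupancy. That effort belongs in the final reconstruction. Co-sedimentation measures binding in a tube, so it misses anything that happens during application, blotting and freezing, and it costs another experiment.

I'd use the layer line script you already have, and collect at the lowest concentration whose ratio levels off with the saturated reference.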